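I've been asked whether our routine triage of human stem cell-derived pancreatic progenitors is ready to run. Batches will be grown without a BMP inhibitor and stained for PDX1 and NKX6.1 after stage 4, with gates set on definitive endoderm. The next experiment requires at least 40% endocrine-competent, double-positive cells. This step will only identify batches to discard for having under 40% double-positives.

Background staining is the obvious worry, but the endoderm control covers that.

More interesting is that I'm counting markers when the requirement includes an ability, and cells can look right yet fail later. Without BMP inhibition, some double-positives may express intestinal CDX2 and yield few endocrine cells. Even CDX2-negative ones can disappoint. That would matter if a high count were taken as approval.

Here the count only rejects. Competent double-positives are a subset of all double-positives, so a batch below 40% on the stain must also be below 40% on the real requirement. However much hidden intestinal identity there is, it cannot make a rejection wrong. I'll run the two-marker stain as written and discard the batches that fall short.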